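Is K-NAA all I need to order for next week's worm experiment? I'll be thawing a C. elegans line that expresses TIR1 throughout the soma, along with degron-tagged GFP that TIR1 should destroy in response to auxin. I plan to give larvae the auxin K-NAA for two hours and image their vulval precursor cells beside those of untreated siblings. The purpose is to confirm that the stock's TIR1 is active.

Yes, that is enough. Adding the other common auxin, IAA, matters when you want to trust a missing, weak or stage-specific developmental defect. For instance, in larvae with somatic TIR1, removing the protein NHR-25 arrests most animals on 4 mM IAA but none on 4 mM K-NAA.

You are only asking whether TIR1 works, and the two auxins clear degron-tagged GFP equally in the very cells you will image. Loss of fluorescence relative to the untreated siblings answers your question. Order the K-NAA and proceed as planned.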